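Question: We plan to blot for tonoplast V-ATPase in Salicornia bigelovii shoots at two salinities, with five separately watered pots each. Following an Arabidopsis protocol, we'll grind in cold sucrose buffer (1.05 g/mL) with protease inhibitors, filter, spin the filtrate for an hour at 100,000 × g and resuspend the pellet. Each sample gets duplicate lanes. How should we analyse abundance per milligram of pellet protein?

Best answer: Degradation is the usual fear, but your cold buffer and inhibitors address that.

I did pause at a membrane recipe moving between species. If it sorts material at a cutoff suited to the original plant, it can discard what you want from the new one. Salicornia shoot tonoplast, at an estimated 1.11–1.13 g/mL, would mostly fall through the conventional 22% sucrose step and be missed.

That loss requires a density cut, and your protocol has none. Light and dense tonoplast are both heavier than your buffer, so both join the pellet you keep.

Go ahead with the ordinary analysis. Load equal protein within the antibody's linear range, put both treatments on each blot, and normalise to a total protein stain. Average the duplicate lanes, then compare five pot values against five, reporting the difference with its confidence interval.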